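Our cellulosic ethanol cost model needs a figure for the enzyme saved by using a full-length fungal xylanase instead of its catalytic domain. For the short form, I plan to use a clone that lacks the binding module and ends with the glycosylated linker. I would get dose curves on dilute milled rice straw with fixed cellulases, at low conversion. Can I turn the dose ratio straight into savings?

Best answer: Not yet. Keeping the linker can roughly quadruple the dose needed to double glucose release, which would inflate your savings. My bet is that it clings to straw and strands the enzyme away from xylan. Different labs get different answers, so test for the penalty yourself. Express the bare domain and your two forms in one host, run replicate curves on your straw, and compare molar doses at equal glucose yield, including at your process solids loading. Report both truncations, and base the savings on the one you would actually manufacture.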